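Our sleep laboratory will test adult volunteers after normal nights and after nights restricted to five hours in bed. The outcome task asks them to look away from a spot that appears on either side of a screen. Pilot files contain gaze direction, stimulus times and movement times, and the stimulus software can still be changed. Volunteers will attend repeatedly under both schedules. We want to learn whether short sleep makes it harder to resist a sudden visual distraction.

Rationale. Tired people may respond later, forget the instruction more often or be pulled more strongly by the spot. Overall accuracy confounds these changes, and slowing could even conceal a deficit. We will therefore compare accuracy at matched raw processing time (rPT), defined as saccade onset minus cue onset.

Task. Obtaining short rPTs is the priority. After about 1,000 ms of fixation, the central point will vanish as the signal to move. The cue will flash for 100 ms after an unpredictable gap of 0–350 ms, with responses due 450 ms after fixation offset. Moving before the cue is allowed.

Sampling. We will train volunteers to stable performance and counterbalance the schedules. We will pilot until rPTs span 0–300 ms, especially 70–170 ms, extending the deadline if accuracy is still rising. Each person will supply several thousand trials per schedule.

Scoring. First saccades within 45° of the goal will count as correct, and those within 45° of the cue as errors. Intermediate directions will be reported separately. Fast guesses stay in because they establish chance.

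Curves. Pooling gaps, we will plot correct / (correct + errors) in sliding 30 ms bins for each person and schedule. The fitted function will be the larger of two sigmoids, one descending from 0.5 and one ascending.

Outcomes. The primary outcome is the rPT at which the rising curve reaches 75%. Capture is the mean of max(0, 0.5 − accuracy) over an early window fixed after piloting. Lapse rate is one minus accuracy after that schedule's own curve flattens, since a shared cutoff could mistake slow recovery for lapses.

Checks. We will bootstrap trials for confidence intervals, examine consistency across volunteers and repeat the scoring with other angular windows. This pattern has not been uniform across laboratories, so we will confirm a chance baseline and a well-sampled dip. If early trials remain sparse, we will report only plateaus.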